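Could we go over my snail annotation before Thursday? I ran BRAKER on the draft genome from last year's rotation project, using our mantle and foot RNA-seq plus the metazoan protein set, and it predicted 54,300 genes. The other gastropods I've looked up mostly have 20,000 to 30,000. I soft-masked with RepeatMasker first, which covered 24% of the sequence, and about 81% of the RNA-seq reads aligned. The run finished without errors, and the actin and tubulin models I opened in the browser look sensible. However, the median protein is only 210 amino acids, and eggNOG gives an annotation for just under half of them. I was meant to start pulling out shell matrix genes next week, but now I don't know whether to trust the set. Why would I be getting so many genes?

Most likely, BRAKER is counting unmasked transposons as genes. Masking 24% is lowish for a snail, and stock libraries miss most mollusc repeats. Actin and tubulin are so conserved that they can look fine regardless.

Before Thursday, run BUSCO on the genome and on the longest protein per gene, confirm that 54,300 excludes isoforms, and check these in order:

- Screen the proteins for transposons with TEsorter. If thousands hit, build a RepeatModeler2 library, remask and rerun BRAKER, allowing several days.
- Split genes would also explain the short proteins. Look for many fragmented BUSCOs and models at contig ends. RNA-seq scaffolding helps, but severe cases need long reads.
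- Duplicated BUSCOs above roughly 5 to 10% suggest retained haplotypes, which need purging before reannotation. A heterozygous short-read draft can hide them in fragments too broken to score as duplicates. If unsupported models crowd onto tiny contigs, map the genomic reads back. Low depth and few SNPs there suggest split alleles, so try other assembly settings, since dropping those contigs also loses real genes.
- Spurious predictions tend to be short and single-exon, with no expression or homology. Filter on evidence with TSEBRA, checking that BUSCO completeness holds.

You can still start on shell matrix genes next week by checking candidates against a mantle transcriptome assembly, prioritising secreted proteins enriched in mantle over foot. Don't discard models just for lacking eggNOG hits, because many shell proteins are lineage-specific. They're often repetitive too, so remask with -nolow.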